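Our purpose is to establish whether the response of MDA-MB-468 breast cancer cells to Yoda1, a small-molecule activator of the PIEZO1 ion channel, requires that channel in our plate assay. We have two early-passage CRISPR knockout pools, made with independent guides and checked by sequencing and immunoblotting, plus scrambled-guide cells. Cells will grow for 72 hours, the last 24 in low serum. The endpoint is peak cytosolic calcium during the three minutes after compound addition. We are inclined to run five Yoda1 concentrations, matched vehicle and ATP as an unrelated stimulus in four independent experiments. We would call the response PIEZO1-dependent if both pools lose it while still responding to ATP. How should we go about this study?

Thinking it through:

Knockout pools usually retain some cells with functional protein, so I first wonder whether those could obscure the answer. If 10% remained responsive, a well-averaged signal would be roughly a tenth of the control response, perhaps somewhat more if calcium signals spread between neighbors. With variation between experiments of around 20%, four repeats give a standard error near 10%, far smaller than an 80 to 90% loss. Sequencing and immunoblotting already address poor editing, and two independent guides are unlikely to share an off-target effect.

Yoda1 becomes poorly soluble at a few tens of micromolar, where precipitation or nonspecific effects could distort readings. But cellular responses typically appear in the low micromolar range, and five concentrations should distinguish a graded response from an oddity at the top dose. Matched vehicle accounts for solvent and the mechanical disturbance of addition. Any channel-independent signal would also persist in the knockouts, so it would not falsely establish dependence.

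Could 72 hours of growth, ending in low serum, leave the knockouts sparse or unable to signal? Even a 20% slower growth rate over two doublings would leave about three quarters as many cells, which cannot explain an abolished response. A general failure of viability or calcium detection would also impair the ATP response. ATP acts largely through store release rather than influx, but it only needs to show that the cells can produce a measurable calcium rise, while the scrambled cells show that the conditions support the Yoda1 response.

Finally, channel activation raises calcium within seconds to tens of seconds, so three minutes is long enough to capture the rise and too short for compound-induced changes in growth to contribute.

Go ahead as planned. If the scrambled cells respond and both pools lose the Yoda1 response while retaining their response to ATP, I would be confident in calling it PIEZO1-dependent in this assay.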